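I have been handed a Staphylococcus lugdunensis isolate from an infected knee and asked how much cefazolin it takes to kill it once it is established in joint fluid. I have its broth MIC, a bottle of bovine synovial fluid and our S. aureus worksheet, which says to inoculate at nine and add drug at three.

That six-hour wait is really a choice of aggregate size. Shaken in synovial fluid, S. aureus reaches 5–30 µm in about 6 hours and clumps visibly by about 9. Joints can hold either form. My species may stay smaller, so copying the schedule would leave me unsure what I had treated.

1. I will set my target from an aspirate if I can get one, looking over the whole sample for clumps before measuring widest spans by SYTO 9 staining and confocal microscopy. The fallback of 5–30 µm rests on thin S. aureus evidence.
2. I will pilot this isolate and fluid lot in my assay plates at 10^5 CFU/ml, 37°C and 200 rpm, imaging before, at and after 6 hours. Labs disagree on timing, and clumps can appear within 1–2 hours, so I will start looking early.
3. I will dose one set when most cells are in aggregates of my target size and nothing is visible, restarting with a shorter wait if it clumps. A second set waits for visible clumps, if this isolate makes them. Each gets an equal volume of double-strength cefazolin in synovial fluid.
4. I will count spare wells at dosing, after 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C). A Gram stain will check dispersal, and a resazurin standard curve will check the counts.
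5. I will match two comparisons to that load: broth, and synovial fluid dosed at inoculation.
6. After 24 hours, I will centrifuge the plates, read MICs, disperse again and plate to find the concentration killing 99.9% of the load at dosing.

I must not pick the time by when killing becomes poor, since that would build in my answer. Size may affect efficacy, so any broad claim needs both sizes.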